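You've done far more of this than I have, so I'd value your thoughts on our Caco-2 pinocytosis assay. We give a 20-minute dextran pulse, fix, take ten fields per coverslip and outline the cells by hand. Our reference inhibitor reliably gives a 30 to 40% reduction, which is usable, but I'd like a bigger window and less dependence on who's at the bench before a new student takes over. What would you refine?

I'd automate the analysis first, then work on background, which is often the easiest way to widen the window. A reliable 30 to 40% reduction is a sound starting point, and may be near that inhibitor's ceiling because dextran enters by several routes.

Add nuclear and junctional stains, segment with Cellpose or CellProfiler, and check the results against your existing hand outlines. If permeabilisation costs you dextran signal, use wheat germ agglutinin for boundaries instead. Acquire preset positions with fixed settings, focus without viewing the dextran, and measure background-subtracted intensity per cell from summed stacks. Treat independent experiments as your replicates.

For the window, subtract a control pulsed on ice, and stop uptake with four or five ice-cold washes before fixing. Use lysine-fixable dextran at 0.5 to 1 mg/mL, choosing 70 kDa if macropinocytosis is your interest. Then compare 10, 20 and 30 minute pulses, with inhibitor present throughout and its total exposure held constant, and pick the best separation relative to scatter. If signal allows, try 1 and 5 minutes too, at up to 2 mg/mL, since longer pulses can understate the effect if your inhibitor also slows dextran release.

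Fix the seeding density, passage range and days after confluence too, because Caco-2 uptake changes with differentiation and island edges behave differently. Flow cytometry is an alternative if you only need totals, although mature monolayers dissociate poorly.

Before handing over, have the student run the written protocol alongside you on the same cell batch. Any disagreement will show which steps need spelling out.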